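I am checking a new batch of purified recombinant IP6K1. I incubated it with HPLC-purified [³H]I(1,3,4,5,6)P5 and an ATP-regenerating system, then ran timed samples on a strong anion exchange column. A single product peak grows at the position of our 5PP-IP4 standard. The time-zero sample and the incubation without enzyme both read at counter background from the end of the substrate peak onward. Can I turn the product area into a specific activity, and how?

In extracts of labeled cells, the peak at the 5PP-IP4 position can include an unidentified species that persists without any IP6 kinase. Such samples call for a complete IP6K knockout to estimate the enzyme-dependent share, with the earlier minor IP5 peak integrated separately because it can move the opposite way.

Your tubes contain one purified labeled substrate, and both blanks are empty where the product elutes. There is no labeled cellular material to contribute a remnant. You can therefore assign the whole product peak to 5PP-IP4 and calculate activity in the ordinary way.

1. Subtract counter background from every fraction. If counting efficiency changes along the salt gradient, convert the readings to disintegrations per minute.
2. Sum the substrate peak and the product peak for each time point, using consistent boundaries. Check that together they account for about the same proportion of injected radioactivity in every run.
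3. Calculate the fraction converted as product ÷ (product + remaining substrate). This also cancels small differences in injection volume.
4. Multiply that fraction by the starting amount of IP5 in the reaction, including any unlabeled carrier, to obtain nanomoles of product.
5. Plot product against time and fit the early, linear portion. Aim for less than about a tenth of the substrate consumed, and dilute the enzyme if the reaction runs too quickly.
6. Divide the slope by the milligrams of enzyme in the reaction. The result is the specific activity in nanomoles per minute per milligram.
7. Repeat with independent reactions, and confirm that doubling the enzyme roughly doubles the rate.

Report the temperature, pH, and ATP and IP5 concentrations with your value, and match them when comparing this batch with the previous one. The blanks you already have are sufficient to support the product measurement.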